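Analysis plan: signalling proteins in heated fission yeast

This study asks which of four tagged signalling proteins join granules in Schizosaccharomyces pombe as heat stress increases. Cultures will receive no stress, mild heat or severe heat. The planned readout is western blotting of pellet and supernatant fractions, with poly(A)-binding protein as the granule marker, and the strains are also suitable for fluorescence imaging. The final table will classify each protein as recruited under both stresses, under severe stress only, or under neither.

Fractionate every culture both natively and after crosslinking, including the unstressed controls. Assemblies formed in mild heat may release a protein during lysis while the marker still pellets, so native data alone could wrongly classify it as "severe only".

When stress ends, we will fix an imaging aliquot and harvest half the remainder immediately. The rest will receive 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine and a wash. Cold lysates will be cleared at 2,000 × g and fractionated at 10,000 × g, for 10 minutes each. Heating in sample buffer at 95°C for 20 minutes will reverse the crosslinks.

Enrichment is the stressed pellet-to-supernatant ratio divided by the identically processed unstressed ratio. Native enrichment will be scored as stable association, and foci with enrichment only after fixation as probably labile association. Foci without either will remain unresolved.

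These fixation conditions rest on limited evidence from budding yeast, so we will pilot them first. If pyruvate kinase pellets, we will reduce fixation and check for unbroken cells.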